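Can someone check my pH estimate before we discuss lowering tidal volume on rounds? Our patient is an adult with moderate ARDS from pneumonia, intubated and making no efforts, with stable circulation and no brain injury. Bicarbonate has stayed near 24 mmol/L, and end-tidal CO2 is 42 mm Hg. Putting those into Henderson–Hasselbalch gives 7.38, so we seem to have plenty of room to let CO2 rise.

Your equation needs arterial PCO2, which in ARDS often exceeds end-tidal by 10 mm Hg or so. That would put the pH nearer 7.29.

Get a better input first. If the patient can tolerate a pause, set 10 breaths per minute at I:E 1:2 for a 4-second expiration, keeping oxygen unchanged. Hold end-inspiration for 10 seconds, then read CO2 as the first exhalation ends. Confirm a plateau and no efforts, and resume the previous ventilation.

Add no dead-space correction. The gap does not behave as fixed dilution, and this manoeuvre closes it on average, probably by allowing gas equilibration, reopening and fuller emptying. Expect a reading 1–2 mm Hg above arterial, with an SD around 3.

Then use pH = 6.1 + log10[24/(0.03 × reading)]. If the reading were 55, you would get about 7.26, uncertain by roughly 0.05 from CO2 alone.

The evidence for this approach is slim and does not cover severe ARDS. Confirm with an arterial gas before reducing ventilation near your pH limit.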